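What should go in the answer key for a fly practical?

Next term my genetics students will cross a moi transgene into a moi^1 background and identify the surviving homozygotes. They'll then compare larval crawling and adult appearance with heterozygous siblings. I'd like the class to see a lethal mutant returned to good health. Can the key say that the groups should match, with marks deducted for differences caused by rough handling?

That key would penalize students for correct observations. The moi transcript also encodes dTgs1, which works independently of Moi, and moi^1 cuts its level in larval brains to around half. Your transgene fixes the lethality and leaves dTgs1 low. However gently the class handles them, the rescued larvae will tend to make fewer contractions, and about a fifth of the adults will have trouble expanding their wings and retracting the ptilinum.

For the demonstration you want, change the stock. Use the full moi-dTgs1 genomic fragment under the tubulin promoter, with both coding sequences intact. It replenishes dTgs1, improves crawling and greatly reduces the adult abnormalities.

Keep your original cross as a second group if you have room. Have students count third instar contractions per minute on 1% agarose using coded plates, and make them tally every adult before throwing out the crumpled ones. Then write the key to say that both constructs restore survival, and that the one supplying both proteins gives the healthier flies.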